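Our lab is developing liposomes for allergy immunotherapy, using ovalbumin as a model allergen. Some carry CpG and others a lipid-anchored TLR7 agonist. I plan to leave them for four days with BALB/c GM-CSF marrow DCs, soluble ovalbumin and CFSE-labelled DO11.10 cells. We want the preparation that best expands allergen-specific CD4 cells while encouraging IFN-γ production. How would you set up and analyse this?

Build the experiment around two suppressive products of your DCs, nitric oxide and prostaglandin E2. TLR7 and TLR9 agonists induce both, so an active liposome could yield fewer dividing cells than allergen alone. Your strain and carrier will need their own validation.

Start with 1×10^5 DCs and 5×10^5 T cells per well in 48-well plates. Compare empty and loaded liposomes, each with and without 25 μg/ml ovalbumin.

The essential step is to split every condition four ways at plating: solvent, the NO synthase inhibitor L-NMMA at 40 μM, the cyclooxygenase inhibitor indomethacin at 10 μM, and both. Expect little from L-NMMA, something from indomethacin, and much more from the combination. Also run uninhibited wells with 0.1 μM cognate peptide, which can distinguish preparations when all abolish the protein response.

Collect supernatant on day three or four for Griess nitrite measurement and PGE2 and IFN-γ ELISAs. If division stays low and mediators persist, adjust the inhibitor doses. Read CFSE, viable numbers and dead CD4 cells on day four. Inspect allergen-free wells too, as TLR7-driven killing needs no antigen.

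Calculate each response as a ratio to ovalbumin plus empty liposomes under the same inhibitor treatment. Report the double-inhibitor ratio as stimulation, and the solvent ratio, mediators and death as suppression. Resist choosing on the first alone. A less suppressive preparation with lower nitrite and PGE2 may expand cells better in vivo, although the evidence is sparse.

To test your choice, grow 5×10^3 T cells on 1×10^5 DCs for two weeks with medium changes, since duration and precursor number alter inhibitor effects. Spike in congenically distinct reference cells at harvest, and multiply the target-to-reference event ratio by the number added. Finally, compare expansion in mice about eleven days after immunisation, without inhibitors. Earlier sampling can make different adjuvants look alike.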